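Spotting phage on a bacterial lawn is intended to reveal which strains it can infect. A plaque, however, requires spread through agar as well as reproduction. Some true hosts yield none, and are recognised when phage numbers rise in broth.

Checking the biotin ligase AirID by self-labelling fails similarly. The unfused enzyme gives no band, possibly because it lacks accessible lysines, yet it labels another substrate. Each false negative is exposed by a test that drops the extra requirement.

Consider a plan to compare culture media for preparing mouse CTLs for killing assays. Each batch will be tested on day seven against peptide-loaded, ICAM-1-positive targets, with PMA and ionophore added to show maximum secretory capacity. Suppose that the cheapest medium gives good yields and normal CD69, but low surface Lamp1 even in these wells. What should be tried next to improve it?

The supposed maximum is a plaque-like endpoint. Granule release corresponds to phage reproduction or catalysis, and target attachment to spreading or available lysines. A medium that weakened attachment would appear to produce poor granules, and effort would go into fixing the wrong thing.

PMA and ionophore bypass TCR signalling, but full degranulation can remain integrin-dependent. Because laboratories obtain mixed results, first check whether 10 µg/mL LFA-1-blocking antibody, against isotype, removes the target increment in standard cultures. Next compare media using drugs alone. That response is modest, so it is informative only if standard cultures clearly exceed background. If it is preserved, measure conjugation and the boost from ICAM-1 placed on the same bead as peptide-MHC. A lost boost directs the troubleshooting towards LFA-1 binding and force transmission before granule function.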